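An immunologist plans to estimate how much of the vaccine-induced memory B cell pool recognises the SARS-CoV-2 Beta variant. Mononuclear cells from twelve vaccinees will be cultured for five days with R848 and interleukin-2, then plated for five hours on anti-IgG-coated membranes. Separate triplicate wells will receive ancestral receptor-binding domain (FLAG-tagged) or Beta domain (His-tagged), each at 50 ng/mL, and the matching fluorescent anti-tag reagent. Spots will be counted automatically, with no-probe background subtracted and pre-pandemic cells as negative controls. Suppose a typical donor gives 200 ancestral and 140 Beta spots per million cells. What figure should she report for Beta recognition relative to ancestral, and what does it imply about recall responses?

The comparison depends on a Beta-binding spot being about as easy to detect as an ancestral one. Because the probes occupy separate wells, they cannot compete for captured antibody, but they do use different tags and detection reagents. To explain the whole gap, the His system would have to miss three in ten spots that the FLAG system sees. Counts are much less sensitive to brightness than intensities are, provided that spots sit well above threshold, so I would expect a smaller bias. Testing ancestral domain with both tags would confirm that.

The probe concentration, roughly 2 nM, also means that antibodies with greatly weakened Beta binding may go uncounted, while those with modest losses still score. That defines what recognition means here without invalidating the comparison. A shortfall of this size is credible, since Beta's three substitutions in this domain disrupt common antibody epitopes while leaving much of the surface intact.

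She should report Beta recognition as about 70% of ancestral (140/200), a 30% reduction, calculating the ratio for each donor and then summarising across the twelve. This describes receptor-binding-domain-specific IgG memory after culture expansion. Separate wells do not show directly that the same cells bind both, although that is the likely explanation after ancestral vaccination. The result implies that most of this memory should be available for recall by Beta, but it does not mean 70% neutralisation or protection, which would need functional evidence.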